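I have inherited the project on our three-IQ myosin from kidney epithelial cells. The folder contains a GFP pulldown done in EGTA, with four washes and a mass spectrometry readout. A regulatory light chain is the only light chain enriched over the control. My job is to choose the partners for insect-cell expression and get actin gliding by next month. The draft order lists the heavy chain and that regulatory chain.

A list like this comes from whatever is still on the beads after four washes, so it favors slow dissociation. The regulatory chain could own one motif, while calmodulin normally fills two and went down the sink. EGTA doesn't protect me from that loss.

I'll repeat the pulldown in 1 mM calcium alongside 1 mM EGTA, with an IQ deletion as the control, and keep hits from either. Whatever appears, calmodulin joins the coexpression and the purification buffers.

The deciding experiment is gliding in EGTA with 0–10 µM added calmodulin, a regulatory chain series, and both together. If calmodulin raises the speed, I probably have empty sites. I need the combination because surplus regulatory chain might compete for those sites and slow the motor. If I see that pattern, the regulatory chain comes from coexpression only, and my assay buffers get saturating calmodulin with no calcium.

Fast gliding won't prove native composition. For that claim I'll also need chain ratios, the complex's mass and IQ-dependent recruitment in the kidney cells.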